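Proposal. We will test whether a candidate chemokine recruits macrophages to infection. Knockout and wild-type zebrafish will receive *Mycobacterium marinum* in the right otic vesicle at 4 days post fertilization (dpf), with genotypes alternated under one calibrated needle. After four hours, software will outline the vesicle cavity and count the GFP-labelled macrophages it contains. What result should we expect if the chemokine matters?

Review. Unequal dosing would be the customary concern, but alternating genotypes under one needle guards against it.

I am more interested in the use of occupancy as a measure of attraction. The two agree only while incoming cells can readily enter the space being measured. Otherwise, a crowd at the edge and no response at all can produce much the same number.

Your software will see only the cavity. That suffices at 3 dpf, but at 4 dpf macrophages tend to remain in the neighbouring tissue, for reasons not yet known. Some do enter, and the evidence is only qualitative. Expect understated counts, possibly low in both genotypes, which could wrongly suggest that the chemokine is dispensable.

Please either move the injections to 3 dpf or extend the outline to include a band of surrounding tissue. For the latter, plot macrophage density outward from the wall in infected and mock-injected wild types, and fix the outer edge where the curves meet. Report cavity and band separately, but base the comparison on their sum, after subtracting each genotype's mean mock count.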